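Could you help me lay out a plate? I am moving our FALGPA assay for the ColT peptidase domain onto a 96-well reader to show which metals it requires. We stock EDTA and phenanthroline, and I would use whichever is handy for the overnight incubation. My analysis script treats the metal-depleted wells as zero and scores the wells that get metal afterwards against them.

Pick EDTA, because activity lost to overnight phenanthroline does not return with zinc, calcium or their combination. Treat with 10 mM at 4 °C beside a mock, then desalt. Give each preparation wells containing no metal, 10 µM ZnCl₂, 10 mM CaCl₂, or both.

Change your script so that enzyme-free wells define zero and mock with both metals defines 100%. Depleted wells retain real activity, so anticipate a few-fold increase, and only with both metals. This pattern has not held in every lab, so run one trial plate with both chelators first.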